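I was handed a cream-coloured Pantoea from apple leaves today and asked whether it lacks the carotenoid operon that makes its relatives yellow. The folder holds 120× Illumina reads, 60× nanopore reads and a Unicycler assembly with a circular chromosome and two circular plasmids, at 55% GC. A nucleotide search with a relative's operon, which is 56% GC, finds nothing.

Illumina reads can thin out at extreme GC, and assemblers that start from them inherit the gaps, sometimes losing over a tenth of a genome above 70%. There I would assemble the long reads separately, polish, and compare nucleotide sequences before claiming absence. But this genome and the operon both sit near 55%, so that cause does not apply and I will keep the Unicycler assembly. Labs differ on how complete hybrids are, which my routine read mapping to the relative will check. Unless reads cover the operon, I will report it absent.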